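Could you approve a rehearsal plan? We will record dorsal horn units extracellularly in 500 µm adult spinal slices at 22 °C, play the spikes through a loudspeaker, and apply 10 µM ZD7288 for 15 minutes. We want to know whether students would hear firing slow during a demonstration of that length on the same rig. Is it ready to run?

You are giving a gradual process a short deadline, which misleads whenever "not yet" is taken to mean "never". In slices like yours, ZD7288 can take 70–90 minutes to block Ih almost fully, so neurons that need this current may still be firing when you stop. To classify them, you would time the exposure from block of the current itself, or allow 90 minutes and measure in the final five.

However, you are asking only what an audience can hear within 15 minutes. A neuron that falls silent an hour later cannot change that answer. Run the rehearsal as written, and note whether the slowing is audible.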